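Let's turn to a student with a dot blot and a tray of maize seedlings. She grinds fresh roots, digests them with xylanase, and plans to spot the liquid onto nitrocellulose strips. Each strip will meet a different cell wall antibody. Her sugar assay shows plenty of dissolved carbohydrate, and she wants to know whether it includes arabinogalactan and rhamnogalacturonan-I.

Most of us would boil the digest first, and that can wipe out much of the very signal she wants. In raw tissue, these glycans probably ride on proteins that heat precipitates, so they never reach the membrane. Boiled controls fade too, disguising the damage.

She should ice the tubes for five minutes, centrifuge and filter them cold, and snap-freeze the liquid until blotting. How much would roots lose? We don't know, so she spots replicate enzyme-free controls, heated and unheated, side by side. She may use heat only where those dots match.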